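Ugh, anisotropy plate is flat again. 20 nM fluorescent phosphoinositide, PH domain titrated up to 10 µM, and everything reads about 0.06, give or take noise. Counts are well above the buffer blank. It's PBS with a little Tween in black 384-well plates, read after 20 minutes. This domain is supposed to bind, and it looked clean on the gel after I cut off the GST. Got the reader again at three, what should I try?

My best bet is that the Tween is holding your lipid in micelles or the probe is a poor ligand, especially if it has long chains. Acyl-linked dyes can also wobble enough to hide real binding. At three, I'd try these:

1. Compare wells with and without Tween, using a short-chain probe if available. A shift in probe-only intensity or anisotropy suggests micelles.
2. Swap PBS for 20 mM HEPES, pH 7.4, with 100 mM NaCl, since phosphate competes with the headgroup.
3. Include uncut GST fusion, which gives a larger shift, and a known binder for that phosphoinositide. If only the known binder works, suspect folding or specificity.

Check the G factor first with free fluorescein, if your filters suit, expecting about 0.02. If everything stays flat, try liposome cosedimentation with 5% unlabelled phosphoinositide.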